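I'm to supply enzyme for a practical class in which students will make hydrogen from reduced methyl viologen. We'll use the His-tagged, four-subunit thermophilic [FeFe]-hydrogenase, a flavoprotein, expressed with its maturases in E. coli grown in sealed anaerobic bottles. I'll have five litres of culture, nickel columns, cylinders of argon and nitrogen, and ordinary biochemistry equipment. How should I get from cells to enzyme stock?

Oxygen ruining the enzyme during growth is the obvious fear, but the anaerobic bottles take care of it.

What remains undecided is how to break the cells, a choice easily made on convenience and then vindicated by yield. Yet milligrams are no measure of working molecules, because a purification handle can outlast the catalytic machinery attached to it. If I reached for a detergent cocktail, so as to keep everything capped, I could hand out tubes of purified protein that make almost no gas. The students would assume they had let air in.

That is a real hazard with this enzyme. After B-PER lysis, hydrogen evolution is mostly gone, and hydrogen oxidation can be over 40-fold below what sonication in supplemented buffer gives. The reason hasn't been identified, so I'll follow the buffer recipe as closely as the sonicator settings.

I need 50 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM dithiothreitol and 2 mM flavin mononucleotide, with lysozyme and DNase I. Nitrogen through the buffers and argon over the pellet, suspension and extract will protect it well enough. I'll sonicate at 20% amplitude for 40 minutes, half of that as 5-second rests, keeping below 10 °C. After a sealed, cold spin and prompt purification, I'll confirm hydrogen evolution and portion the stock by activity.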